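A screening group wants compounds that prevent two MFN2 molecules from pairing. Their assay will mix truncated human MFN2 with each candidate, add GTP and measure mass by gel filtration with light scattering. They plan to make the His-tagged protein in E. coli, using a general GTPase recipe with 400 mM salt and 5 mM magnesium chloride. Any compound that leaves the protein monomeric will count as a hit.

**Why might real inhibitors be missed?** That recipe delivers mostly preformed dimers containing nucleotide from the bacteria, leaving little assembly to prevent.

**How should the protein be made instead?** Withhold magnesium and increase salt together. Lyse and run Ni-NTA in 1 M NaCl, then dialyze overnight against 800 mM NaCl. Only the final gel filtration receives 5 mM MgCl₂ and 150 mM KCl.

**What shows that it is ready for screening?** A denatured sample should release no nucleotide detectable by HPLC. Untreated protein should measure about 50 kDa and dimerize when given GTP.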